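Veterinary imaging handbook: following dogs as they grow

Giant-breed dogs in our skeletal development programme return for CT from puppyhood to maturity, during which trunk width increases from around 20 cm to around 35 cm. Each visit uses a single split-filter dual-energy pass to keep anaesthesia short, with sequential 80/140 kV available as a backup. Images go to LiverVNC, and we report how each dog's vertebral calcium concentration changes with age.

Process every visit with the iodine beam-hardening correction disabled and a calcium ratio matched to the dog's current size and scan mode.

1. Image graded calcium standards in puppy-sized and adult-sized phantoms, and regress low-energy HU on high-energy HU. Each slope is the ratio for that size.

2. Establish the backup mode's trend separately. Growth can reduce the split-filter ratio while increasing the sequential one, so neither predicts the other's bias.

3. Disable the correction before entering the slope. It is scaled for iodine and overshoots for calcium. In adults, it can apparently push the split-filter ratio to one or below, turning vertebrae fully black or fully white. Sequential scans instead retain calcium after subtraction and read about 20% low, which could hide real mineral gain.

4. Select basis materials that represent the background, and build an enhancement-to-concentration line for each size, because that conversion also changes.

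5. Confirm that subtracted standards match a calcium-free one. Little is known about intermediate sizes or other scanners, so include a mid-sized phantom in this check.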